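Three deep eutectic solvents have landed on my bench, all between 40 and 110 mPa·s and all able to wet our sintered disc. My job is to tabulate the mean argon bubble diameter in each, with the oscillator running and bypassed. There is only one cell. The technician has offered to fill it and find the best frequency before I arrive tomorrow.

I must record each solvent's bypass data before any oscillation reaches the disc, so I'll ask him to tune with the cell shut off. Otherwise my reference bubbles could shrink by a quarter or more, masking part of the effect. Waiting is unreliable, since the change lasts half an hour or possibly until drying.

For each solvent I'll clean and dry the cell and disc, measure steady diameter S, measure oscillatory diameter O at equal outlet flow, and tabulate 1 − O/S. Evidence for this carryover is slim, so I'll separately remeasure steady flow afterward.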